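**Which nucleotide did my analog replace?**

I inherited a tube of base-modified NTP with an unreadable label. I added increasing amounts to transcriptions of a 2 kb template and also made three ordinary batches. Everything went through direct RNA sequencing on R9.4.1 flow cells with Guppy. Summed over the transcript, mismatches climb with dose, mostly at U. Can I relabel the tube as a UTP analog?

**Best answer:** Summing mismatches by reference base is the usual approach, but it can implicate U even when cytidine carries the modification. U is already the least reliable call with this setup, and the added errors can land there too, so subtracting an overall baseline won't help.

Instead, calculate mismatches / (matches + mismatches) at every position and subtract that position's mean in your ordinary batches. Rank the differences, then count reference bases in the highest and lowest 5%. Your likely parent base is enriched at the top relative to both the bottom and the whole transcript.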